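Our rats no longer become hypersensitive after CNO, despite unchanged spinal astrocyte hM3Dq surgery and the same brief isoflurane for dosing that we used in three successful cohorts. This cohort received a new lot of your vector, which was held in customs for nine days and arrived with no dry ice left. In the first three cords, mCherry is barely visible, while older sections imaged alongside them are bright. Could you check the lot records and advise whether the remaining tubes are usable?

I can't access lot records, but I wouldn't use the remaining tubes for experiments. Faint mCherry beside bright older sections points to too little active vector. Transit damage is likeliest, although AAV often survives thawing, so the lot may have started weak.

- Quarantine the tubes at −80 °C. Send the supplier the lot number, customs dates and images, and request a replacement, release titer and retained-sample test.
- Compare the certificate with your old lot for titer, serotype and promoter.
- Immunostain for mCherry and check the needle tracks to exclude poor fixation or missed injections.
- To test the tubes, inject two or three rats per lot, old versus new, and compare expression at three to four weeks. qPCR alone can miss lost infectivity.

For the replacement, use a courier that replenishes dry ice.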